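Seeing more pink nodules on chickpeas treated with cytokinin, I would have concluded that the hormone encourages symbiotic infection. Pink normally means that bacteria are inside. But treated roots can make uninfected structures that also turn pink, through an unidentified pigment, and it takes stained sections to tell them apart.

My other reading concerned CC1, an antibody used to identify the cells that insulate nerve fibres. A day after spinal cord injury in mice, it can also label nearby neurons, for unknown reasons, and uninjured controls give no warning. Both signs earned their reputations in one setting and collect strangers in another.

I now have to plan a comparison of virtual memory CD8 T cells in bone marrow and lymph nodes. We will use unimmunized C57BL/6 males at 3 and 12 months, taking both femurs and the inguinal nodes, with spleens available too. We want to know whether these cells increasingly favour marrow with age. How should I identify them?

I would ordinarily reach for CD44hi CD122hi CD49dlo, relying on it as others rely on pinkness or CC1. My equivalents of the empty nodules and the neurons are Ly49+ regulatory CD8 cells. In spleen they can fill a substantial part of that gate, and they peak around 10–12 months. If they also gather in marrow, I could mistake their rise for a shift in where virtual memory cells live. Unlike the two parallels, this needs no treatment or injury, so even my young mice can't be assumed clean.

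The evidence comes from spleen, and is mixed between labs, so for my tissues it's something to test. I'll add anti-Ly49 clone 14B11 and run each animal's spleen alongside. In fixed aliquots, Helios should be enriched among the Ly49+ cells if the distinction carries over. Provided it does, I'll measure the Ly49+ fraction f for every tissue of every mouse, and calculate virtual memory frequency as the gate frequency × (1 − f).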